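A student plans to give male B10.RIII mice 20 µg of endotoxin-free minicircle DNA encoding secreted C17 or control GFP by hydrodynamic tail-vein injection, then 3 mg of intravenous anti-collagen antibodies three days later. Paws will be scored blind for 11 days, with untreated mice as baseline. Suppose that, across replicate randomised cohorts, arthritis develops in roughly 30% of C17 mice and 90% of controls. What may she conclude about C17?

The antibody-transfer model was developed in susceptible mice with intact complement, Fc receptors and myeloid cells, while hydrodynamic delivery relies on mouse hepatocytes taking up DNA and expressing it. Her system fits both. B10.RIII mice are highly susceptible, as the 90% control incidence confirms, and the liver is well suited to exporting a secreted protein.

The less standard feature is that her mice are recovering from a hydrodynamic injection. Liver injury or DNA sensing could alter their inflammatory response, but this largely subsides within a few days and is shared by the GFP group. GFP is also an imperfect match for a secreted protein. However, to explain the gap, either GFP would have to triple the incidence or secretory burden alone would have to disable the antibody response. Neither is likely in a susceptible strain expressing one small protein.

She may conclude that C17 overexpression, begun before challenge, protects these mice against antibody-induced arthritis, cutting incidence by about 60 percentage points, or two-thirds, over 11 days. Because the antibodies are supplied, the protection concerns the effector phase. It doesn't establish the mechanism, the role of endogenous C17, or whether C17 treats established disease.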